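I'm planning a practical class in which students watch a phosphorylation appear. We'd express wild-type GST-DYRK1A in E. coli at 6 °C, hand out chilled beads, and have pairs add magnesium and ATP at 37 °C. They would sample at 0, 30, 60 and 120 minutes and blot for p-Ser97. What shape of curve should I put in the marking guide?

Your class relies on an interrupted process picking up where you want it to. But an interruption that affects everything can leave earlier business unfinished, and a step that depends on it may never start.

In DYRK1A, activation-loop tyrosine phosphorylation appears to be needed before Ser97 is modified, and cold probably restrains both. Expect a flat line near baseline. Cold-expressed wild type gains no p-Ser97, even though its band shifts, and students would assume that they had botched the experiment.

Give them Y319E or Y319D, which mimics the loop phosphate and does respond. Don't substitute Tyr321, or the protein will aggregate. Induce for 24 hours at 6 °C and keep the beads cold until class. Use 100 µM ATP, include a no-ATP tube, and run the two-hour course yourself to establish the shape of the rise.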